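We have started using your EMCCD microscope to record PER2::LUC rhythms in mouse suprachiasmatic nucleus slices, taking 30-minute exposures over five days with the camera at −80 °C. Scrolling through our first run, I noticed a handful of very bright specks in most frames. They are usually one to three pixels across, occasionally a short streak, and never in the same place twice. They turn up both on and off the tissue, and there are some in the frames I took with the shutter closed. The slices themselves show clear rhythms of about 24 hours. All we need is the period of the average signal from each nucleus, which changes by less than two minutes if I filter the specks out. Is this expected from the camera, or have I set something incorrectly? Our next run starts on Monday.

This is expected, and nothing you describe suggests a wrong setting. The specks are cosmic rays and other background radiation striking the sensor, and a handful per 30-minute exposure is normal. Their random positions, occasional streaks and presence with the shutter closed are characteristic. Hot pixels would stay in the same place, and further cooling won't prevent these hits.

A shift of under two minutes is negligible for your period measurement, so your first run is usable. For Monday:

1. Keep the same exposure, gain and temperature so that the runs are comparable.
2. Apply the same filter to every recording before averaging each nucleus. Your current one is evidently adequate, or you can use Remove Outliers in Fiji, set to bright outliers with a radius of about two pixels.
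3. Keep the raw stacks and note the filter settings for your methods section.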